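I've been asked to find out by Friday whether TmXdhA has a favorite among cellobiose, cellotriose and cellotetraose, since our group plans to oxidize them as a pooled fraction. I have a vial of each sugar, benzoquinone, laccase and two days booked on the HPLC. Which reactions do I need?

The natural first move is to overlay three separate progress curves. But those look alike for this enzyme, as do its kcat/KM values, and it still takes cellotetraose fastest once the sugars are pooled. So I need them in the same tube. I'll mix 5 mM of each under our working conditions, in triplicate, with single sugars alongside, and quantify every sugar and acid by calibrated chromatography at 1, 3, 7 and 24 hours. A finished reaction hides who went first, so I'll take my ranking from the partly oxidized pool.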